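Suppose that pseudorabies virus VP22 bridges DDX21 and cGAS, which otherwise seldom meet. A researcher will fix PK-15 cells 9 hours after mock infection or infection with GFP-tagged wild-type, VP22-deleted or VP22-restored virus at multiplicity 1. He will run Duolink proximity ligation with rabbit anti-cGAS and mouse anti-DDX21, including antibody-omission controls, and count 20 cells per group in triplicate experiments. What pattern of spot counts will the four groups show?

Proximity ligation was developed for fixed cells and tissues. It relies on accessible epitopes, specific primary antibodies from different species, and targets within roughly 40 nm. PK-15 monolayers suit it, provided the antibodies recognise the pig proteins, and a VP22 bridge should fall within that distance. Herpesviral Fc receptors could add background by capturing antibody, but the deletion virus would share that background, and a spot requires both probes. Red detection avoids overlap with GFP.

The deletion virus might also make less DNA and activate cGAS less. However, the assay measures proximity, and under the stated premise the proteins seldom meet without VP22, however much DNA is present. A modest replication difference should therefore leave the ranking intact.

At multiplicity 1, only about 63% of cells are initially infected, so GFP-positive cells should be scored in the infected groups. Nine hours allows ample time for VP22 expression.

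The expected pattern is few spots in mock cells, many with wild-type virus, near-mock counts with VP22-deleted virus, and a return to roughly wild-type counts with VP22-restored virus. Antibody-omission controls should show almost none.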